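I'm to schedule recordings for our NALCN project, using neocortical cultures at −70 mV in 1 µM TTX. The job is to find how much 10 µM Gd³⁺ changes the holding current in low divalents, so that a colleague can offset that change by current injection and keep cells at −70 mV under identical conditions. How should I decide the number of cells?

Sodium window current would be the first worry, but TTX removes it. What catches my eye is the blocker subtraction, which lumps together every process that the blocker reaches. In these neurons, Gd³⁺ probably blocks an outward current recruited by low divalents as well as NALCN. The difference at rest can therefore understate NALCN however many cells I patch, and even scaling from −100 mV would give only a rough figure.

But my colleague has to offset everything Gd³⁺ does at −70 mV, whichever channels are responsible. Any outward component belongs in that number, so only scatter governs replication.

I'll record at −70 mV before and during Gd³⁺, estimate the variance from a pilot, and book enough cells for the precision needed. I'll hand over the result as net Gd³⁺-sensitive current.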